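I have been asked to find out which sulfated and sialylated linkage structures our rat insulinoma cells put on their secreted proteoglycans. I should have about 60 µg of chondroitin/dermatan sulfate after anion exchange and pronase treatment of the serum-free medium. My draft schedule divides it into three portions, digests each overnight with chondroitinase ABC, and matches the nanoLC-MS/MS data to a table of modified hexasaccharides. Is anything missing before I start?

A mass search finds only what is on its list, and my table assumes that the lyase will cut every chain down to six sugars. I can't assume that here. Nucleic acids are polyanions, just as my chains are, so anion exchange enriches both, and serum-free medium can still contain them. They can inhibit the lyase and clutter the chromatogram. In pronase-digested material from the INS-1 832/13 insulinoma line, the main remnants can be octasaccharides even after overnight digestion. How far my batch would shift probably depends on its nucleic acid load and my lyase dose, but three hours of prevention costs less than missing the main structures.

The most important change comes before the lyase. I'll put each 20 µg portion in 50 mM Tris-HCl, pH 8.0, containing 1 mM CaCl2 and 2 mM MgCl2, add 20 mU benzonase, and hold it at 37 °C for 2 hours. Next I'll heat-inactivate and centrifuge at 500 × g for 2 minutes. The supernatant goes onto a 10 kDa filter for three washes with water, at 5000 × g for 5 minutes apiece. The heat and washes may be part of why this works, so both stay. Short chains could slip through, and if those matter to us I'll try a smaller cutoff. Only then does the chondroitinase go in.

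My table also has to grow, because some longer remnants can survive cleanup. It will run from six to fourteen sugars, each with sulfated and sialylated versions. I'll accept matches within 15 ppm, inspect their spectra by hand, and add up the intensity at each length.

If long forms are still substantial or the signal is weak, I'll try more or fresh lyase against a standard and look for hyaluronan, which might compete for the enzyme. If roughly nine-tenths of the linkage signal is hexasaccharide and the trace is clean, I'll build the catalog around hexasaccharides.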